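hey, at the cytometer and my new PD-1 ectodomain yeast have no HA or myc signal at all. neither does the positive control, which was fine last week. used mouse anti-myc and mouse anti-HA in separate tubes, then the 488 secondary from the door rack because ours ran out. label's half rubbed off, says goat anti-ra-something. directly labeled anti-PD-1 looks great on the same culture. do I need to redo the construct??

No, keep the construct. That secondary is almost certainly anti-rabbit or anti-rat, so it won't properly detect your mouse primaries. That explains the dead positive control, and the anti-PD-1 signal shows your protein is on the surface.

Borrow an anti-mouse IgG in any color your cytometer reads, or a directly labeled anti-myc. If you have cells left in those tubes, wash in cold PBS with BSA, add secondary at about 1:200 for 20 to 30 minutes on ice in the dark, wash and rerun. Include the positive control and a secondary-only tube.

If the control stays blank, restain with fresh primaries and check the laser and detector settings. If you can't find antibody today, induced yeast will keep at 4°C for several days.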